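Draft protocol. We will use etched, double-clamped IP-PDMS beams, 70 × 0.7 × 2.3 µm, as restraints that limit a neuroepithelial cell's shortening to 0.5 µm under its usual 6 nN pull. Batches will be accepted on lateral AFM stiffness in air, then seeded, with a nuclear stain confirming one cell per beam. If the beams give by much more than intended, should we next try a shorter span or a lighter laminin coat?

Comments. Several cells pulling together would be most people's first suspect, but the stain covers that. Notice instead that the part is accepted under one condition and put to work under another. When something thin is fixed at both ends, stored tension can supply much of its resistance, and a new environment may release some of it.

That is probably why immersion alone makes these beams about six times softer, though the explanation is untested. A beam accepted as giving 0.5 µm would give about 3 µm under a perfectly normal pull. You could blame overactive cells and weaken their adhesion for nothing.

A shorter span is worth trying, but choose it by wet measurement. Models that omit prestress come out three to eight times too soft for the present beams in liquid, so use them neither to supply nor to adjust the value.

1. Print several spans near the substrate edge, and mount it at 90°.
2. Choose a calibrated tipless cantilever within threefold of each expected wet stiffness.
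3. Record slow curves in liquid, on rigid substrate and at midspan, up to 6 nN.
4. Repeat in 37°C medium, expecting little further change over two days.
5. Accept a span whose wet stiffness is at least 0.012 N/m.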